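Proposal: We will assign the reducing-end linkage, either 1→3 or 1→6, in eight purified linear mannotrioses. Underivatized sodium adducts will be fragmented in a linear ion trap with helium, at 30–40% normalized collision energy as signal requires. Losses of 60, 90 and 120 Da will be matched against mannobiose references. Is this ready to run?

Review: Varying the collision energy might seem untidy, but these ratios barely move over your range.

A more searching question is whether samples and references have comparable histories, since ions drawn with the same structure can fragment differently when made differently. For unknown reasons, a 1→6-linked mannose that has just lost the 3-arm of a 3,6-branch gives about 4:6:1, and that leading 90 Da loss is easily mistaken for 1→3.

That requires a branch to be cut, however. Your sugars are linear, and you fragment them intact, just as you do the references.

Go ahead as written. Assign 1→6 where the three losses are near 5:3.5:1, and 1→3 where the 90 Da loss is at least five times each of the others.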